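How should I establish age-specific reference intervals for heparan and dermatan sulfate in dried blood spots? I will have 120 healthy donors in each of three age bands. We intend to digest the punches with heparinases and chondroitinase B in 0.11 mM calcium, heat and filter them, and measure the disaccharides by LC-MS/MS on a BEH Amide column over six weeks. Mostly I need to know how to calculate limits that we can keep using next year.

Lasting limits require stable chromatography, so amend the preparation first. Without EDTA, your type of column loses separation relatively quickly on calcium-containing digests, and with EDTA it keeps performing. My grounds are accumulated bench observations, with no head-to-head experiment. Overlapping peaks would build analytical drift into the very percentiles you want to publish.

Make each digest 2.5 mM in EDTA when incubation ends. Give it 10 minutes at 95 °C and 5 minutes at 3364 × g, then use the same spin to pass the supernatant through a Millipore MSUN03010 plate, which is 30 kDa cellulose. Inject a 1:1 mixture of filtrate and acetonitrile prepared in glass. Avoid polyethersulfone and polypropylene plates, which contaminate water/acetonitrile heavily with PEG-like polymers that can suppress the small signals from healthy donors.

Spread the age bands evenly across runs and quantify against internal standards. Take the 2.5th and 97.5th percentiles in each band, approximately the 3rd and 118th ranked values, as your limits. Write the EDTA and cellulose steps into the procedure for both these donors and next year's patients.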